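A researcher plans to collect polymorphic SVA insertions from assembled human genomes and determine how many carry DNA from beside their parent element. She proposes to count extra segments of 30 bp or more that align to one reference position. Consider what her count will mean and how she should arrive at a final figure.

Taken as the full total, her count would be too low, by an uncertain amount.

**1. Which events would be missing?**

She would lose short 3′ transductions, which go down to 9 bp, and some longer ones that align in several places.

**2. How can she recover them?**

She should align short segments to candidate sources and their flanks. They often match a source's target-site duplication (TSD), most likely because it was copied with the element. For multiple hits, she should filter on identity, then disqualify as origins those with a following poly(A) tail or a TSD pair that also encloses an SVA. She should favour hits present at the corresponding chimpanzee position and mark remaining ties ambiguous.

**3. Which short segments belong in the final figure?**

Chance matches are possible, so she should select sources by SVA similarity alone and compare matching just after their tails with matching after equally many unrelated tails. She should admit only lengths where sources clearly do better, and publish totals with and without those calls.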